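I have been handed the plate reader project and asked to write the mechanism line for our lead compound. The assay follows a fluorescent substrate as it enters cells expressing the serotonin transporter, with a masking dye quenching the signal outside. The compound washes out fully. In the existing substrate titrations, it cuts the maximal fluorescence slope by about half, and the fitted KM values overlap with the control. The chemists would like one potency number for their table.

My first thought is "noncompetitive, one IC50", but overlapping KM estimates are weak support, since shallow slopes fit poorly. A fluorescent substrate still drives the cycle. If the return step remains slowest, more substrate means more inward-facing carriers, and a compound favoring them could become severalfold more potent.

So what I need most is full compound titrations at KM/20, KM and 5 × KM on one plate, using this substrate's own KM. I will take only initial slopes and copy the earlier preincubation.

Then I will calculate IC50(low)/IC50(high) with its confidence interval. About 0.2 means competitive, 1 means pure noncompetitive, and about 20 means uncompetitive. Something like 3 would suggest mixed binding, and the chemists would need two numbers, each labeled with its substrate concentration.

I cannot borrow the size of the shift from serotonin. The evidence there covers few compounds, and this substrate may have a different slowest step. Until the plate is read, I will write "apparently noncompetitive; IC50 may fall severalfold at high substrate."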